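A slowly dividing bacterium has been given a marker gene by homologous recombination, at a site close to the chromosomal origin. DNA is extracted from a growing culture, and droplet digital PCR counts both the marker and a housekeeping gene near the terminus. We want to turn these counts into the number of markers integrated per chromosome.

First replace the reference with a single-copy gene within 10 kb of the marker, outside the construct. To see why, let replication take time C and doubling take τ. A locus at fraction x from origin to terminus is copied Cx after initiation, so its abundance during exponential growth scales as 2^(−Cx/τ). One insertion therefore gives

marker/reference = 2^[(C/τ)(x_reference − x_marker)].

Slow growers may also replicate slowly, so a terminus reference can give around 1.5. A neighbor makes the exponent nearly zero. Measure neighbor/terminus in growing wild type to find the bias without assuming a fork speed.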